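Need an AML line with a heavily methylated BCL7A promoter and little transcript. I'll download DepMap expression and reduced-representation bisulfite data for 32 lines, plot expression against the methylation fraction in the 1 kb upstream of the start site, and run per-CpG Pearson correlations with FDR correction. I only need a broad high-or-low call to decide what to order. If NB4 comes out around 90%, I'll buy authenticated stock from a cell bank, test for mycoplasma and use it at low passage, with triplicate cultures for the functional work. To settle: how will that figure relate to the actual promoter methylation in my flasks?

My first question is how much of that kilobase the figure represents. Reduced-representation sequencing samples CpG-rich fragments, so it may cover only some of the sites. However, CpG islands are what it covers best, and neighbouring sites in a densely methylated island tend to agree. At roughly 20 to 30 reads, sampling error is about five to seven percentage points per site, while overturning a high call would take an error of 40 points or more. I would glance at the coverage, but several concordant CpGs plus low transcript make that unlikely.

Then I wonder about drift between DepMap's culture and the bank's. Dense methylation is copied at each division and lost sites are continually restored, so a few dozen doublings should change little. Reversal would need widespread demethylation or takeover by a rare unmethylated clone, and neither is likely in authenticated, low-passage cells without demethylating drugs.

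I expect the promoter in your flasks to be heavily methylated too, roughly 80 to 100% at the same CpGs, with little BCL7A transcript. The exact percentage will depend on the sites and assay used, but the high call should carry over, so I would order NB4 on that result.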